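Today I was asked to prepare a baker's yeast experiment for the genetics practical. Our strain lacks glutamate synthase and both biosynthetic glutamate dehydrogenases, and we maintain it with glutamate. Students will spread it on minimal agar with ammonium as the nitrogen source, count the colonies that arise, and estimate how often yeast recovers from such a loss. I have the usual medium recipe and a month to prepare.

A colony appears only when a mutation occurs and the medium lets that mutant grow. A degradative enzyme pressed into reverse may need several times the usual ammonium, so students could mistake underfed mutants for absent ones.

I will first plate washed cells on an ammonium series, from our recipe up to the most that wild-type yeast tolerates, and wait at least eight days. I will increase ammonium before increasing the inoculum, and have students state the concentration beside each frequency. This reasoning comes from bacteria, so my series must check it in yeast.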